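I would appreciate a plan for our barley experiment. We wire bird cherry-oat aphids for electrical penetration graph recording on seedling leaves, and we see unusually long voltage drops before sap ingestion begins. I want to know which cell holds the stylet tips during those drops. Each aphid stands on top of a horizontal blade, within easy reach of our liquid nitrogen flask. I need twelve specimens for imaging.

Turn the blade and wire anchor together so that the settled aphid hangs underneath, and confirm that the signal continues. During a long drop, pour nitrogen onto the face opposite the insect while still recording. The leaf then shelters it from a stream that would tend to dislodge it and extract its stylets. Even so, expect stylets to stay in only one attempt in two or three. Schedule 24 to 36 freezes, with extras for dissection losses. The benefit is unmeasured and rests on experience with thin melon leaves, so first check retention and tissue preservation in barley.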